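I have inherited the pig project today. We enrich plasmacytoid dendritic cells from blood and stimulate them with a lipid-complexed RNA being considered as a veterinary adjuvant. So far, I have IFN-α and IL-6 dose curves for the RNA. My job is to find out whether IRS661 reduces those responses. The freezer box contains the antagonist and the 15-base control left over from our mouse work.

I need a reference that does nothing, and I cannot assume that the leftover oligo qualifies. In mouse pDCs it can elicit both cytokines by itself and enhance agonist-induced IL-6, which would flatter the antagonist. Looking only at agonist-induced IFN-α would miss this. That knowledge comes from a single laboratory, and I do not know whether pigs behave similarly.

I will order two IRS661 scrambles, keeping its twenty bases and full phosphorothioate backbone while breaking up the 5′ inhibitory motif and avoiding CpGs and guanine runs. Every oligo goes in at 1 µM.

Could a scramble be active too? It could, so each animal's cells will get vehicle, either scramble or antagonist under three conditions: medium, lipid only and complexed RNA. I will read both cytokines everywhere. A usable scramble must be silent without RNA and closely match vehicle with it across animals. Stimulation means replacing it, while suppression means reducing the matched doses.

Finally, I will subtract the unstimulated vehicle baseline and calculate 1 − (antagonist / reference), using vehicle and then scramble. My two answers should agree.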